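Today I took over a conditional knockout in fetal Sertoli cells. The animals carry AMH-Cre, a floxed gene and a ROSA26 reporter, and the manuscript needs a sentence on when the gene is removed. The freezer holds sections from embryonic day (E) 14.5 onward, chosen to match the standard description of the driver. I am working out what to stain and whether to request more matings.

Staining only the freezer stock could have me announcing onset at E14.5, two or more days late. I would be repeating the literature's E14–15 because I had started looking at the same age. Such dates establish only that recombination has already happened. With this driver, reporter labeling can be virtually complete in Sertoli cells at E12.5, and the protein can go about a day afterward.

So I need matings. I will examine E12.5 first and, if it is fully labeled, move to E11.5, sexing by PCR. E13.5 and the stored E14.5 sections will cover protein loss. I also want Cre-plus-reporter controls with normal target alleles, Sertoli markers independent of the target, and an excision PCR on sorted fetal cells.

Per embryo, I will count the share of Sertoli cells labeled and the share of labeled cells without protein, then bracket each change between stages. Not every lab sees the same timing, so I must verify ours, including whether E11.5 is negative. Without an unlabeled stage, my sentence has to say "by."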